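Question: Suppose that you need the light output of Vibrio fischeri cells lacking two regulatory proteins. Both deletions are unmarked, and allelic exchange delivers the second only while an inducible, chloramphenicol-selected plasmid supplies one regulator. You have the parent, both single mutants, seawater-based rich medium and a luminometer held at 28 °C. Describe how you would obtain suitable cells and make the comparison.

Model answer: The strain comes with a dependency that has been shown only at the moment of its creation. A bottleneck at that stage need not reflect lethality, since an unfavourable crossover bias or a small competitive handicap could look the same. Assuming the worst commits the experimenter to repressing a gene that might have been removed outright.

Simply omitting inducer here could leave enough regulator to keep luminescence near a single mutant's level, understating the combined effect. The drug and the plasmid's metabolic cost could also brighten or dim the cells.

I would therefore attempt curing, holding depletion in reserve. Having frozen the strain, I would grow independent lines without chloramphenicol or inducer for several days, at about ten generations per daily passage. I would replica plate colonies from every passage and keep the first sensitive isolates. PCR should show both deletions, no vector, and no product from inside the supplied gene.

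I would then sequence the parent, intermediate and cured isolates, because a mutation acquired during construction would be common to every isolate. Any such change would be tested by returning the intact gene and measuring growth, and by disrupting it in the parent and measuring light. Finally, I would follow luminescence and density in the verified null and the three plasmid-free controls, all in unsupplemented medium.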